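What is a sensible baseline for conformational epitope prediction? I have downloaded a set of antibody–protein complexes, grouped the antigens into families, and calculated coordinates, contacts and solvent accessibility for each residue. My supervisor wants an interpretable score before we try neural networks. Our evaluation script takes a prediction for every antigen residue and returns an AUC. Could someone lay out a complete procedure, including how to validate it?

Accepted answer: Build your amino acid table against all non-epitope residues, however deeply buried. Since you already have accessibilities, you may be tempted to drop the core and handle exposure separately. However, the table gets much of its power from surface-versus-core composition, which your script rewards. Stricter filtering loses more, potentially several hundredths of AUC, and exposure will not win it all back. Neighbourhood composition probably captures something that geometry misses.

Start by making folds that keep homologues together, and tune only on the training portion. Call a residue epitope if it lies within 4 Å of the antibody. Reduce the weight of redundant sequences, add pseudocounts, and set L(a) = log[p_epitope(a)/p_background(a)], where each p is the frequency of amino acid a in that class.

Next, strip the antibody from the biological assembly and use what remains for all geometry. Around each residue, add up L for everything within Cα distance k, multiplying by 1 − 0.8d/k at distance d. Try k from 4 to 28 Å. Something near 22 Å is a good bet, and you can skip smoothing along the chain.

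Then tune α in (1 − α) × sum + α × exposure. For exposure, first try minus the number of neighbours in the side-chain-facing half-sphere. Judge alternatives in combination, because a measure that is weak alone may overlap less with the sum. Expect this step to add around 0.01.

To validate, run the sum, exposure and mixture through the same folds. Leave an antigen's other known epitopes out of its negatives. Get one AUC per antigen, average by family, and make paired family comparisons. Switch to a filtered table only if it wins here. Look at strong false positives for absent subunits, glycans or membrane.

Finally, a good AUC partly means you have found the surface. If you later rank only exposed residues, the background question is open, so try both tables with surface-only AUC.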